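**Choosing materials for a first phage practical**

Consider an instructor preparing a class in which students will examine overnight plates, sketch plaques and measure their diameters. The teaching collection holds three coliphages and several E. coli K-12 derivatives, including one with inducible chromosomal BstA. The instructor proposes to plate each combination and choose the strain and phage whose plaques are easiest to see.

Plate the combinations as proposed, under the conditions the class will use. Mix each host with phage dilutions in soft agar, pour the overlays, and incubate them for as long as the timetable allows. Look for an even lawn with distinct plaques large enough to measure with a ruler.

A second assay becomes necessary when the purpose is to say how strongly induced BstA protects E. coli. That protection is often greater when measured as phage multiplication in liquid than it appears from spots, so a defense should not be called weak on plate evidence alone. Here, however, the students will draw and measure plaques, and nobody will grade the strength of a defense. The appearance of the plate is the very property being selected, and a broth titer would say nothing about whether a beginner can see it. The presence of a BstA strain in the collection does not change this.

Choose the pair with the clearest plaques, note the dilution that keeps them well apart, and prepare that for the class.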